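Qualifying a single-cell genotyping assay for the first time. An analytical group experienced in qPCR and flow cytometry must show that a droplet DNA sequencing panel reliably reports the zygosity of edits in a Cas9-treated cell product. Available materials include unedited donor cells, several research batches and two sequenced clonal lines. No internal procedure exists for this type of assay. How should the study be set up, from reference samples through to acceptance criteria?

I'd run a fit-for-purpose qualification around mixtures of known genotype, using ICH Q2(R2) and Q14 as the framework. The main error to measure is allele dropout, which makes heterozygous cells look wild type or biallelically edited.

1. Define the reportable result, usually the percentages of wild-type, monoallelic and biallelic cells, and the decision it supports.

2. Confirm the clones' alleles and copy number by long-read sequencing and ddPCR, since large deletions can mimic homozygosity. Ideally, one is monoallelic and one biallelic. If neither has two distinguishable alleles, use heterozygous SNPs in the target amplicon or derive another clone.

3. Pilot the pure samples. Donor cells establish false positives, heterozygous cells measure dropout, and a 50:50 mix of genetically distinct cells reveals doublets. Clones only validate the alleles they carry, so also compare a research batch's indel lengths with bulk sequencing at each target. Short single-cell amplicons can undercount deletions over roughly 40 bp despite intact primer sites, distorting zygosity. The cause is uncertain, so if these are depleted, check raw reads for missed calls and test a longer amplicon whose reads still cover the cut site. Then lock the panel, depth filters, calling thresholds and software version.

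4. Test accuracy and range with clones mixed into donor cells at about 1, 5, 10, 25, 50 and 90%, in triplicate. Verify the mixtures by ddPCR, because counting error can exceed assay error.

5. Measure precision on two or three research batches, with triplicates for repeatability and about six runs spanning operators, days and reagent lots. Compare allele frequencies with bulk sequencing and, if feasible, zygosity with genotyped colonies.

6. Challenge the assay with low input, reduced viability and freeze-thawing.

Fix acceptance criteria after the pilot and before qualification. Reasonable starting points, to adjust against your product specification, are false edited calls below 1%, dropout below 10%, recovery of 80 to 120%, and CVs within 15% for major populations or 25% near the quantitation limit. That limit is the lowest level meeting both accuracy and precision criteria.

As in flow, event counts limit precision: 100 cells in a category gives about 10% counting CV. Set a minimum number of genotyped cells and a maximum no-call rate, and freeze single-use aliquots of one mixture as the control for every future run.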